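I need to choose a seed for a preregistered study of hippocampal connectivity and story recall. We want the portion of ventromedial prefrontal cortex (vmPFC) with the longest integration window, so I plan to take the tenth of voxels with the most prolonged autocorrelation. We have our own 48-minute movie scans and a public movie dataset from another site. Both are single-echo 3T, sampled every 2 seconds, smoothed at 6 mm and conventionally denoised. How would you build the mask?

In smoothed 3T data like these, vmPFC voxels with the poorest signal tend to have the longest autocorrelation. Noise near the sinuses appears to be slow, and signal quality can share about half its variance with decay time. Your top tenth could largely outline dropout, and every connectivity result would inherit that choice. I would build the seed this way.

1. Divide each voxel's temporal mean, taken before denoising, by its standard deviation to obtain its temporal signal-to-noise ratio (tSNR).

2. Calculate autocorrelations to about 100 seconds, going further if they have not leveled off.

3. Fit a·exp(−bt) + c and record the crossing of 0.1, which is ln[a/(0.1 − c)]/b. Flag fits with c ≥ 0.1 because they never cross, and try other thresholds.

4. Plot crossing time against tSNR. The evidence across labs is mixed, so see whether the relationship holds for you. Regress out tSNR within each dataset separately.

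5. Correlate the residual maps between sites. If they agree, draw the seed from voxels ranking high in both. If they do not, use an anatomical seed. Avoid a cutoff in seconds, since absolute values can shift twofold between acquisitions.

6. Compare the median vmPFC autocorrelation with that of primary visual cortex in the same people. Check whether vmPFC is still slower among voxels matched on tSNR.

7. Repeat with different smoothing and high-pass filtering. Stronger filtering may weaken the dependence, but it also removes slow neural signal. In unsmoothed, high-resolution data dominated by thermal noise, the dependence could reverse.

Steps 4 and 5 matter most for your mask. Selecting by multivoxel pattern persistence would require the same care. In the preregistration, call the seed reproducibly slow after tSNR adjustment, and acknowledge that artifacts fixed by anatomy can replicate too.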